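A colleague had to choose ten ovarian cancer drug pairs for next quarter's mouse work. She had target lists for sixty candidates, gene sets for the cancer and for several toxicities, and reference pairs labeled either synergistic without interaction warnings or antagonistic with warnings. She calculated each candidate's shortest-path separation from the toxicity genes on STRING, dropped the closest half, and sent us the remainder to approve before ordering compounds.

Hold the order, because this filter may have removed the best candidates. Synergistic pairs without warnings tend to lie closer to both toxicity and disease genes than antagonistic, flagged pairs do. Closeness should not count as risk.

Restore all sixty and ask which genes their targets preferentially reach. On STRING edges scoring above 400, iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix and p₀ is uniform over a pair's pooled targets. Sort the non-target probabilities, keep genes above the curve's elbow, and run positive-tailed preranked enrichment against disease and toxicity sets of 5–500 genes.

Within training folds of the reference pairs, select disease sets scoring higher in synergistic pairs and toxicity sets scoring higher in adverse ones, with cutoffs maximizing balanced accuracy. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets vote oppositely. Average within categories, then across them, and shortlist positive scorers.

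Keep monitoring the mice for toxicity. Roughly half of adverse pairs may pass, and heart and nerve toxicity scores can still point backward.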